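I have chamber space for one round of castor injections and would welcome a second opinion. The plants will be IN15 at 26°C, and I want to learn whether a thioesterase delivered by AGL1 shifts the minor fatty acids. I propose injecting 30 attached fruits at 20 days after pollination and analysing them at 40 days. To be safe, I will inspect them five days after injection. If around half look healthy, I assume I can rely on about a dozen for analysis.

The five-day inspection is what worries me. About half of seeds this young are still alive at that point, yet nearly all abort within 20 days of injection. Your check could pass and leave you with an empty harvest.

Make 40 days after pollination your injection date. The seeds are still making oil, and losses over the next 20 days fall to half or slightly more. If you assume 40% survival and expression in 60% of survivors, a dozen usable fruits at the end requires 12 ÷ 0.24, or 50 injections.

Provide additional fruits so that you can harvest at 5 and 10 days as well as 20. An early rise in a trace fatty acid can fade completely by the last date. That is known for LfKCS under the glycinin promoter, and the series will show whether your thioesterase behaves similarly. Confirm expression, and compare both fatty acids and abortion with empty-vector fruits treated on the same dates.

Rebook the chamber around a 40-day injection and three harvests.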